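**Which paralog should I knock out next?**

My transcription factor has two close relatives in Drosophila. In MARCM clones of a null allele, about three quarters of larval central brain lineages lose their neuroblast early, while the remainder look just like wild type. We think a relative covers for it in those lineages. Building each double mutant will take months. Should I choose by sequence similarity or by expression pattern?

**Accepted answer**

First establish that there is anything to compensate for. Your evidence for redundancy is the healthy quarter, and those lineages may still carry a working allele. In the central brain, a neuroblast sometimes stops expressing tub-GAL80 with no recombination at all, and its descendants inherit the label. Depending on the insertion, this can account for something like one green clone in five.

Run the single mutant again with a marker that needs no GAL4, placed distal to the FRT on the GAL80 arm. Real mutant clones lose it, even when leftover protein persists. Have someone call the marker blind to phenotype, then recalculate penetrance in the confirmed clones and state how many were rejected. Bright GFP or another UAS reporter cannot settle this, since both kinds of clone lack GAL80.

Alongside, raise siblings identically but omit the heat shock. Divide their neuroblast clones per lobe, zeros included, by the induced value. A ratio near one quarter would make your data compatible with complete penetrance.

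Start a double mutant only if confirmed mutant lineages still keep their neuroblasts, and consider perdurance too.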